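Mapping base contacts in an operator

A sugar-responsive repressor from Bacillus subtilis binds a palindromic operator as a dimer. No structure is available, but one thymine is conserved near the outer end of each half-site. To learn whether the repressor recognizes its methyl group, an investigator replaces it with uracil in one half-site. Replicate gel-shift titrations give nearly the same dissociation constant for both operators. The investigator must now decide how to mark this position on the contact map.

The position should be marked unresolved. Without the methyl, a complex may rearrange and recover the lost energy, leaving Kd almost unchanged. This compensation is inferred from very limited evidence, so test for it directly.

Prepare duplexes of about 60 base pairs carrying T:A, U:A, C:G or 5-methyl-C:G in one half-site. Measure all four affinities in replicate. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], with RT equal to 0.59 kcal/mol at 25 °C, and judge both against replicate error.

Next, footprint the end-labeled thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with repressor. Compare the free lanes first. Differences appearing only with protein indicate an altered complex, whose Kd cannot isolate the methyl's native contribution.

If methylating cytosine restores binding with a normal footprint, recognition is supported despite the uracil result, although the methyl could act through DNA shape. If neither pair differs, binding remains specific and the footprints match, an important contact is unlikely. If both cytosine duplexes lose specific binding, the failed rescue is inconclusive.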